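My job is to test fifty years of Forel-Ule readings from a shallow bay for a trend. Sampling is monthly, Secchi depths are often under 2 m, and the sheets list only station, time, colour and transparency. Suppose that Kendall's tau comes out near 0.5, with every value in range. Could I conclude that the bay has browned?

Those sheets tell me what observers chose, but nothing about what they could choose from. Widen the range of a measuring device partway through a record, and the numbers can rise while the thing measured stays put. Brown water entered first as 11 and later as 16 would look like browning, and a clean step halfway could give that tau alone.

So I couldn't conclude it yet. The scale combines the Forel set (1-11) with the Ule set (12-21), and early crews may have lacked the second. Before filtering outliers, I'll tabulate each year's blanks, 11s and classes of 12 or more at Secchi depths of roughly 2 m or less. Years with almost no high classes, where comparable later samples have many, are probably capped. I'll exclude those periods entirely, even with no equipment change on file, and retest. If too little survives, I'll analyse Secchi depth instead.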